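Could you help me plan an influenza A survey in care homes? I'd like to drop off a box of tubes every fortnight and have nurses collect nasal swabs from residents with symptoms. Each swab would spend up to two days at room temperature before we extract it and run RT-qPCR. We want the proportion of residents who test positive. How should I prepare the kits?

A positive result comes from RNA that survives the journey in nasal secretions, which contain RNases. SARS-CoV-2 RNA in spiked nasal fluid lasts three days at room temperature in proteinase K water, and the enzyme alone stays active in water beyond a fortnight. Unlike plain medium, it permits closed-tube digestion.

For influenza swabs, try 1 mL of 0.4 mg/mL proteinase K in water first. Before opening, heat under containment for 30 minutes each at 37°C and 75°C, then keep treating samples as infectious. Compare one positive at zero and three days using fortnight-old solution. Look for an unchanged Cq and then issue the kits, arranging earlier pickup if it rises.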